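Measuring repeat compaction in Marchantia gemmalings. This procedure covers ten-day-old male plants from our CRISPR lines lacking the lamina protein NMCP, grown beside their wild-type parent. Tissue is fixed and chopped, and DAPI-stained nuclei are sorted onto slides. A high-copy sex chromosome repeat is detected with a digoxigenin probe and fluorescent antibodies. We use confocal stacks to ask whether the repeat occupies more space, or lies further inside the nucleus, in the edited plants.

1. Begin with 0.1% formaldehyde for all plants, because stronger fixation can leave mutants blank while the parent hybridizes well. Stock volume is final volume × target concentration / stock concentration, so 16 mL takes 100 µL of 16% stock.
2. Try 0.1%, 0.3% and 1% on both genotypes, each for 30 minutes under vacuum at the same temperature. The starting value rests on qualitative evidence from one repeat, and the parent alone cannot reveal the problem.
3. Pick one concentration with intact DAPI outlines and high, similar fractions of labelled nuclei. Include dim clouds, which may be the most decondensed loci.
4. If mutants show nothing, probe spreads fixed in 3:1 ethanol and acetic acid. A signal proves the target remains, so reduce the formaldehyde.
5. Check that the parent's locus stays compact and peripheral. Also compare nuclear size and shape before and after hybridization, since damage could affect only mutants.
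6. Compare volumes and edge distances only under matching fixation, and state detection rates so readers can judge selection bias.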